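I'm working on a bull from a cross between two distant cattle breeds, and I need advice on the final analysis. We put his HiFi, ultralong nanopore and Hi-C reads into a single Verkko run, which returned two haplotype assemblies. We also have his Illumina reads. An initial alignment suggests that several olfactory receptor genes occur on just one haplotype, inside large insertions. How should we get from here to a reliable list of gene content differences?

You can work directly from the two assemblies you have. Apparent gene loss can be a processing artefact when primary contigs and haplotigs go through FALCON-Phase, whose default placement discards haplotig ends beyond the outermost alignment. Verkko uses Hi-C to phase paths in its assembly graph, so your sequences never passed through that placement and mincing stage. The fix of forcing full-length haplotig placements does not apply.

I would follow the ordinary plan. First, run Merqury with the bull's Illumina reads on both haplotypes together, and examine BUSCO completeness and duplication in each. Remember that his X and Y chromosomes will make the gene totals unequal. Next, align the haplotypes to each other, call structural variants, and intersect them with the annotations. Search the other haplotype and any unassigned contigs for each candidate gene, as receptor families contain many similar copies.

Finally, map the reads back. A unique region present on only one homologue should have about half the usual diploid depth, and long reads should span the corresponding deletion junction. Report the candidates that pass, and leave those beside assembly gaps unresolved.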